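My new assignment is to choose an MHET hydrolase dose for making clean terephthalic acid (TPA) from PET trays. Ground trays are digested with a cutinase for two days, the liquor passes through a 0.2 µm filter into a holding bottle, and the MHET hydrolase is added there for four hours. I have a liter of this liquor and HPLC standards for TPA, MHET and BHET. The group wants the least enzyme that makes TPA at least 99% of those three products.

My first question is whether this enzyme could cost us any depolymerization. That can happen when a free MHET hydrolase shares a vessel with the PET hydrolase and solid plastic. It can interfere from the outset and relieve inhibition only later, so the best dose shifts with sampling time. Labs disagree on how general that is, and for a one-pot process I would check with time courses against a helper-free control.

Here, though, the liquor is filtered before the second enzyme goes in. The plastic is gone and PET conversion is already fixed, so there is no depolymerization left to slow. An ordinary dose series read at four hours answers the question.

1. I will mix the liquor and measure its starting TPA, MHET and BHET against the standards.
2. I will dispense equal portions at the pH and temperature of the holding bottle.
3. I will add a twofold dilution series of enzyme in triplicate, matching volumes and including a buffer-only blank to show any background hydrolysis.
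4. After four hours, I will quench every portion in the same way, spin out the precipitated protein and run the HPLC.
5. I will calculate purity as moles of TPA divided by the summed moles of TPA, MHET and BHET. That sum should match the starting value after correcting for dilution. If it does not, I will look for precipitation or a calibration error.
6. I will take the lowest dose at which all replicates reach 99%. If none does, I will see which ester remains before extending the range, since leftover BHET may respond poorly to this enzyme.
7. I will confirm the dose at full bottle volume with another batch of liquor, because the starting MHET content may vary.

That confirmed dose is the one I will recommend.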